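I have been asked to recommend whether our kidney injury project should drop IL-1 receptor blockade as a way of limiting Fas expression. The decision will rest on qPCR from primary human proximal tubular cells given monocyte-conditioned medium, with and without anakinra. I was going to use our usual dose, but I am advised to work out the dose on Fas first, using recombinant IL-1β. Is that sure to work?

Yes, it will tell me whether a negative result deserves any weight. Without it, I could drop the approach for a bad reason: in these cells, anakinra can push IL-1β mRNA down around tenfold and barely touch Fas, even when IL-1β is the only stimulus added.

It is not sure to deliver a blocking dose. Fas needs only about 40 pg/ml IL-1β for nearly full induction, so a trickle of remaining signal probably sustains it, but extra anakinra is not a demonstrated fix.

I need a Fas curve from serially diluted IL-1β. From that I will take a concentration that gives the full response and covers the conditioned medium's exposure, with room for underestimation. Then I will compare ligand alone against ligand plus increasing, nontoxic anakinra, keeping vehicle and drug-only controls.

If Fas comes back to about its resting level, I will carry that dose forward, and continued induction by the medium will argue that the receptor is dispensable. If Fas stays high in the check, I will report the receptor's role as undecided and keep it on our candidate list.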